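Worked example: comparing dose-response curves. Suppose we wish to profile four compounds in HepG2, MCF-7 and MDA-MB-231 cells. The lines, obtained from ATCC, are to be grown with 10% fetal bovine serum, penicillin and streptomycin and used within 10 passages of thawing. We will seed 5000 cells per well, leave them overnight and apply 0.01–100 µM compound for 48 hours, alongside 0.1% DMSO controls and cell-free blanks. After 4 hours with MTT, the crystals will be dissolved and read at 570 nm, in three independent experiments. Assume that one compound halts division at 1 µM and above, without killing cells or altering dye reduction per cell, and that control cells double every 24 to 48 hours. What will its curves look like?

I start from what absorbance at 570 nm measures, which is formazan, and so roughly the number of living cells multiplied by the reduction per cell. Since the latter is unchanged, I am effectively counting cells. Arrested cells still make formazan, so treated wells keep the signal they had at dosing while the controls grow away from them.

If I call the number at dosing N, controls reach 4N in 48 hours with a 24-hour doubling time, or 2N with a 48-hour doubling time. Prompt arrest therefore gives 25% or 50% of control. An inactive compound would stay near 100%, while one that killed everything would approach the blank.

Could crowding compress that difference? Assuming a 96-well plate, I estimate roughly 10,000 to 40,000 control cells at the end. The top of that range could bend the MTT response and lift the plateau somewhat, but it would not change the basic shape.

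I also wonder about mycoplasma, which can alter dye reduction and drug response. It would take substantial contamination to shift these ratios much, and any proportional effect shared by treated and control wells cancels. The antibiotics would not prevent it, but low-passage ATCC stocks give me no particular reason to suspect it.

I expect curves that start near 100% at low doses, provided those are inactive, fall by 1 µM, and stay flat through 100 µM at roughly 25–50% of control. The fastest-growing line will have the lowest plateau and look most sensitive, although all three are completely arrested. A line doubling every 48 hours may never clearly cross 50%, leaving its absolute IC50 unstable or undefined. I would fit the lower plateau freely and read a parallel plate at dosing, which should show that the plateau matches the starting signal and so reflects arrest with no net cell loss.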